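Dear colleague,

A lung biologist would naturally assume that the strongest differentiation recipe supplies the most differentiated cells. However, organoids deprived of growth signals and given a differentiating drug can become sickly and hard to separate alive, for unknown reasons. Keeping the growth signals helps. Pressing a process harder can reduce what you finally recover.

That brings me to your plan.

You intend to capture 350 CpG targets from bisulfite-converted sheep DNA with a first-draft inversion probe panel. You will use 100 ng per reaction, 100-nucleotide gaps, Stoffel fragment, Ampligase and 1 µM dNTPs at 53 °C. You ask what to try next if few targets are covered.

Your natural move would be to press harder still, adding nucleotide as the biologist intensifies treatment. But your harvest is correct circles, which compete with empty and chimeric ones. You could lose more inserts and discard good probes.

With human DNA, even 500 nM can suppress capture. The cause is unsettled and laboratories differ, so in sheep this is a suspicion to test.

Set Km aside and go down to 5–50 nM, filling for 16 hours at 50 °C. Sequence reactions at 5, 50 and 500 nM beside your original recipe. If I'm right, the low concentrations should give a larger share of inserts. Choose among the best by target coverage, and be prepared for only half the panel to serve.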